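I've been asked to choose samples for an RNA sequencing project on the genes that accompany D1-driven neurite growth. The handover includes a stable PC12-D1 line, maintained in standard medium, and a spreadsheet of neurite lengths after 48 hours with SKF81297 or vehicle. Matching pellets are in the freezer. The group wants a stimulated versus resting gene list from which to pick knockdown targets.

The gene list depends on those vehicle cells really being at rest, and I doubt they were. PC12 cells secrete dopamine, and even stably selected D1 lines grow neurites unaided, apparently by stimulating themselves. The genes we want could be switched on in both groups and cancel out.

I'll hold the pellets and compare untreated D1 cells with parental cells. Any excess outgrowth should fall with either SCH-23390 or reserpine, each at 10 µM. If only the antagonist works, I'll suspect incomplete depletion or constitutive activity.

For fresh samples, I'll expand and plate in 10 µM haloperidol to keep D1 blocked. Next day I'll rinse it out well and move both groups into 10 µM reserpine until harvest, depleting their dopamine. One gets 10 µM SKF81297 and the other gets vehicle. At 48 hours, agonist minus vehicle neurite length per cell will tell me whether I have a contrast worth sequencing.

The recipe rests on neurite measurements in a single line, so I'll confirm cell health and restored outgrowth before paying for libraries.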